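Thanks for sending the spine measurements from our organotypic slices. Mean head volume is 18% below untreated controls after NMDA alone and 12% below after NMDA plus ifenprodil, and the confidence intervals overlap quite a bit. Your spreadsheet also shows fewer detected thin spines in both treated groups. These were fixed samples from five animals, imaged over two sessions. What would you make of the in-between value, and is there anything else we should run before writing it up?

I'd call it inconclusive. The means suggest that ifenprodil prevents about a third of the shrinkage, but the data may well fit both no protection and substantial protection. Overlapping intervals don't settle that, so estimate the difference between NMDA and NMDA plus ifenprodil directly, with its confidence interval, using animal as the replicate and accounting for imaging session.

The missing thin spines matter too. Whether they were eliminated or shrank below detection, losing them raises the mean of the survivors, so both figures may understate shrinkage, possibly by different amounts. Compare spine density and the full volume distributions, check that treatments were balanced across sessions, and have someone inspect a subset blind for faint spines.

Even no protection wouldn't rule out GluN2B. Ifenprodil only partly inhibits triheteromeric receptors, and it reduces current allosterically without preventing agonist binding, which can drive shrinkage through GluN2B without ion flux.

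Add ifenprodil alone, with matched controls, in case it changes spines by itself. If GluN2B dependence is central to the paper, repeat in a cohort sized from your between-animal variance, adding conantokin-G, which competes at the GluN2B glutamate site, with and without NMDA. Use 2 µM for 40 minutes beforehand and throughout, though its selectivity isn't fully established. Include NMDA plus 50 µM D-APV to show what full protection looks like. Cultures may differ from acute slices, so try MK-801 too: if it protects, ion flux probably matters and ifenprodil is more informative.

If it's a side point, write it up now, reporting smaller heads and fewer detectable thin spines after NMDA, with protection unresolved unless the direct comparison supports it.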